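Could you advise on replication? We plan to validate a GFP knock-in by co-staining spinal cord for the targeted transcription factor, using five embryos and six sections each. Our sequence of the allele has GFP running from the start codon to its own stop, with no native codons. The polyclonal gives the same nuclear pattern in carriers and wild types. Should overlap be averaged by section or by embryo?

Before averaging agreement, ask whether both signals could have one origin, since they would then match even when wrong. Antibodies from different suppliers can likewise favour the same false blot band, probably through a shared cross-reaction.

For a reporter, that trouble arises when leftover native residues are fused to GFP and bind the antibody, so that every green cell confirms itself. Your sequence leaves no such residues, and your staining matches wild type.

Ordinary co-staining is therefore appropriate. Pool the six sections within each embryo, calculate the fraction of green cells stained and of stained cells green, and report each across five embryos.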